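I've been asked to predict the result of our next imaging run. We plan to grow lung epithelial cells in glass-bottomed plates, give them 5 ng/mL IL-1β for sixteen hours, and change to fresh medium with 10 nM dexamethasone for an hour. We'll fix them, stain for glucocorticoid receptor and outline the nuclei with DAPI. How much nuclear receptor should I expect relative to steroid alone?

Tracing what the cells sit in at each stage, I see that the treatment ends before the response we measure begins. My prediction therefore depends on how long its effect lasts. Sixteen hours of exposure doesn't tell me that, because a state that builds slowly may still need its stimulus to keep it going.

Here the medium change takes away the IL-1β, and the receptor makes its whole journey into the nucleus without it. If I predicted a clear deficit, I'd be overestimating, and a normal image would look like a failed cytokine batch.

In these cells, IL-1β lowers nuclear receptor by about 30% when it is present both overnight and during the steroid hour. Neither exposure alone has a detectable effect, and nobody knows why. So for the plan as written I'll predict roughly 100% of steroid alone, allowing for a small decrease. I'll also ask for pretreated wells that get 5 ng/mL IL-1β again with the dexamethasone, through an identical medium change, and for those I'll predict about 70%.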